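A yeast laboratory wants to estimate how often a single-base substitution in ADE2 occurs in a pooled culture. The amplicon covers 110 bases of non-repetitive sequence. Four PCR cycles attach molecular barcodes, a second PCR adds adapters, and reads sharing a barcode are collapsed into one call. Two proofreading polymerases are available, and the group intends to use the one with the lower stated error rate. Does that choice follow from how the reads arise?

Choosing by fidelity is usual, but it overlooks strand slippage. At tandem repeats, similar proofreading enzymes can differ twofold in stutter, which must therefore be measured.

Errors made during barcoding can pass to a whole read family and survive consensus. Thus, approximately, surviving error = early substitutions + early slippage. This amplicon is non-repetitive, so the second term is negligible. The first scales with substitutions per base copied, which is what fidelity describes. Use the higher-fidelity enzyme as intended, and divide mutant families by all families covering the site.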